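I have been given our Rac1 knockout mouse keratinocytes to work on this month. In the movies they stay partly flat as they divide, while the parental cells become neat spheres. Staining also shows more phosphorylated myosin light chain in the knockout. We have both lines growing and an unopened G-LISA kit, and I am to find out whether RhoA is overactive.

The natural first move is to lyse growing dishes, but Rac1 loss can raise RhoA only before mitosis. A doubling in 15% of cells would read as 1.15-fold, which looks normal. Alongside asynchronous dishes, I will therefore prepare G1/S cells by double thymidine block and, above all, G2 cells with about 9 µM RO-3306 for 16–20 hours. I will confirm enrichment by DNA content, lyse before mitosis begins, and compare genotypes within each condition in three independent experiments. Evidence for this timing is narrow, so I need all three conditions.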